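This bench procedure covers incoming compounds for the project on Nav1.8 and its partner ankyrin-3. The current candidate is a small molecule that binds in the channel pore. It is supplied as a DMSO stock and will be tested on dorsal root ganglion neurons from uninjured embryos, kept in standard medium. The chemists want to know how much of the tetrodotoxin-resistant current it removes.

1. Record each neuron in vehicle, then perfuse the compound until the current settles, so that every cell is its own control. Use the resting cultures as they are. Prior cAMP stimulation is needed when an agent works by disrupting ankyrin binding, but this one blocks the pore directly.
2. Keep the voltage protocol, DMSO concentration and 500 nM tetrodotoxin constant, so that only the compound changes.
3. Calculate fractional block as 1 − (peak current in compound/peak current in vehicle).
4. Wash out and look for recovery, which helps distinguish block from rundown.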